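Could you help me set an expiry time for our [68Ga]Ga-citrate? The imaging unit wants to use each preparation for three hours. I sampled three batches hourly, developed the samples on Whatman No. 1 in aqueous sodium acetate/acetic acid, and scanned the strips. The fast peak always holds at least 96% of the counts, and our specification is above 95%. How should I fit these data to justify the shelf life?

Hold off on fitting, because your expiry depends on detecting free gallium. On paper in aqueous acetate, free 68Ga can divide between Rf 0.2 and 0.95, where the citrate also runs. If half travelled forward, your 96% would really be 92%. The actual share is unknown, so the old scans cannot be corrected.

1. Change to iTLC-SG, developed in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water.
2. Run generator eluate and product separately on both supports, since laboratories disagree about this splitting. On iTLC-SG, require one eluate peak near Rf 0.1 and no eluate activity around the product at 0.9.
3. Repeat the time course with fresh batches. Divide scans near Rf 0.5, correct for background and decay, and calculate purity as 100 × product counts / total counts.
4. Each time, develop another iTLC-SG strip in acid-citrate-dextrose solution A. Its origin percentage is colloid, which step 3 should already count as impurity.

Then choose an expiry within the tested period during which every batch stays above 95%.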